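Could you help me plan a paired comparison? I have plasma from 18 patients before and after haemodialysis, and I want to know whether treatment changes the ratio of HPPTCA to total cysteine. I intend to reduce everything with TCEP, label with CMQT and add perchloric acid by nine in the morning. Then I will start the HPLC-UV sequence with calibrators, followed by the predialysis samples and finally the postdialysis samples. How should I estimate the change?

Your sequence starts just after acidification, when HPPTCA has barely begun reacting with the leftover CMQT. Its peak climbs for about five hours while cysteine stays nearly flat. Your later, postdialysis samples could thus show higher ratios without any treatment effect, and the underdeveloped calibrators would inflate concentrations. Step 4 below matters most.

1. Check the timing, which comes from just one laboratory. Inject a practice preparation hourly and again next day. Repeat if you alter temperature, acidity or reagent excess.
2. Spike pooled plasma with 1–100 µM HPPTCA, using stock kept dark at 4 °C for no more than four hours. Include unspiked pool and your cysteine calibrators.
3. To 50 µL of each plasma, add 50 µL of 0.2 M phosphate at pH 7.4 and 5 µL of 0.25 M TCEP. After 15 minutes, add 10 µL of 0.1 M CMQT and wait five minutes.
4. Add 10 µL of 3 M perchloric acid at nine, then keep everything at room temperature until two. Avoid cooling, neutralizing or removing CMQT. The signal then holds for at least 48 hours.
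5. Centrifuge for ten minutes at 12,000 × g and 4 °C. Queue each patient's pair together, in random order.
6. Use C18 with 0.1 M trichloroacetic acid at pH 1.7 and 11–40% acetonitrile over eight minutes, reading at 355 nm. HPPTCA precedes the aminothiols.
7. Calibrate by peak height after subtracting the pool's endogenous signal. Percentage recovery is 100 × (spiked result − unspiked result) / added concentration.
8. Verify that cysteine, cystine and pyridoxal phosphate each give no peak at that position. Sodium hydroxide pretreatment of plasma ultrafiltrate should abolish the peak and increase cysteine.
9. Calculate ln(ratio after / ratio before) for each patient. Exponentiate the mean and its 95% confidence limits to obtain the fold change.

Interpret absolute concentrations cautiously, since reported HPPTCA levels are about a thousand times those of plasma pyridoxal phosphate and await independent confirmation.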